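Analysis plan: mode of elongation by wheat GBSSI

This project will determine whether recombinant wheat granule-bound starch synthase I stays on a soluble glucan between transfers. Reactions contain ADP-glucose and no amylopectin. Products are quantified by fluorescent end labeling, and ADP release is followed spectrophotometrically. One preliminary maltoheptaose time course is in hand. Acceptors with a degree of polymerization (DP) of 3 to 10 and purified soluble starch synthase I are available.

Rationale. We will assign mechanism separately by length. The barley homolog looks distributive on short chains, builds up DP7, and seems modestly processive from around DP8, where activity is about threefold higher. Our maltoheptaose data therefore cannot decide the question. At low conversion x, products reacting r times faster than their acceptor yield a multiply extended fraction near rx/2 through rebinding alone.

Rates. We will screen DP3 to DP10 at 10 mM with 1 mM ADP-glucose to locate any jump, since the barley boundary is indirectly supported and may not transfer. Measurements at subsaturating acceptor will supply relative rates, k(n).

Primary comparison. An acceptor at or above the jump, provisionally DP9, will run alongside DP3. Each will start at 5 mM with 7.5 mM donor. Sampling will span a few percent conversion through donor depletion, allowing DP3 products to cross the boundary. Soluble starch synthase I will serve as the distributive reference.

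Exclusions. Samples taken after depletion will be omitted because ADP can drive redistribution. Rising peaks shorter than the acceptor will flag this problem.

Null model. Molar concentrations will be predicted from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Rates above DP10 will first equal k(10) and then be varied. Each sample will be paired with the simulated profile having the same glucose incorporation.

Decision rule. Support for processivity will require two findings. First, a tail exceeding the model must appear while the acceptor remains more abundant than its first product. Second, the fraction of long-acceptor products carrying multiple additions must have a positive intercept at zero conversion. This second condition is needed because rapid distributive extension also creates tails, and ADP release cannot distinguish faster binding from repeated transfer. An advancing bell-shaped profile with a zero intercept will be read as distributive.

Scope. Retention will be described as inferred, and conclusions will be restricted to reactions lacking amylopectin.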